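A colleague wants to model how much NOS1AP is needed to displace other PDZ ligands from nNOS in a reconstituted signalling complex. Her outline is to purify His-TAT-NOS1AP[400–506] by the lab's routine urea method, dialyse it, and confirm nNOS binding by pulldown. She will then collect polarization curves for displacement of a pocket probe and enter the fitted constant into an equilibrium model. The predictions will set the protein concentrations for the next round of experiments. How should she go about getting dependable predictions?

Change the purification before collecting data for the model. This fragment competes for the PDZ pocket about thirtyfold more weakly when it comes from a denaturing protocol. A well-fitted curve would carry that error into the model, which would then greatly overestimate the NOS1AP needed. The pulldown is an inadequate safeguard, since binding in a no-wash format weakens only about threefold.

She should copy a working native protocol with lysozyme-based lysis and determine the probe's dissociation constant for her nNOS batch. She should then titrate the fragment against 1 µM fluorescent probe and 4 µM His-nNOS[1–155], using that constant to fit Kc. A value around 1 µM is expected.

Kc is the right input for pocket competition. She should not replace it with a tighter overall dissociation constant, which also counts binding through the ExF anchor. Any urea batch needs an intact-mass check and comparison with native material in the same assay.

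Build the model on the native Kc, and run the next experiments with native batches accepted on pocket occupancy.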